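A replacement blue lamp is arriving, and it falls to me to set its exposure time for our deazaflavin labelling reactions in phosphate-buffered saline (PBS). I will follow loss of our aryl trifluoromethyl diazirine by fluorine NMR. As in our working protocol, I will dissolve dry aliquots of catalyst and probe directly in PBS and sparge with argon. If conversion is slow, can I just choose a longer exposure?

The diazirine signal shrinks as the illuminated catalyst activates the probe, so my curve reflects lamp, catalyst and solvent together. Solvent would mislead me if I timed a buffer reaction in 50% dimethyl sulfoxide, where one deazaflavin needs upwards of three times as long to consume such a probe. My samples contain none, and they match our working medium. I can take the curve at face value. I will sample at 1, 2, 5 and 15 minutes, quantify against an internal standard and dark control, extend if necessary, and adopt the shortest exposure giving complete conversion.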